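A molecule can be present and still escape a probe, because folding or neighbours cover the place where the probe attaches.

Some antibody fragments, for instance, decorate isolated subunits of HIV's envelope protein but leave its closed three-part assembly bare. They seem to destroy whatever assemblies they bind, although their site is probably just enclosed. A more open assembly can reveal intact complexes.

In fixed cells, an antibody to a protein's uncut precursor can skip vesicles that a general antibody labels. This suggests that they hold the cut form, but the mismatch persists where none is detectable. The precursor may be there with its distinguishing segment obscured.

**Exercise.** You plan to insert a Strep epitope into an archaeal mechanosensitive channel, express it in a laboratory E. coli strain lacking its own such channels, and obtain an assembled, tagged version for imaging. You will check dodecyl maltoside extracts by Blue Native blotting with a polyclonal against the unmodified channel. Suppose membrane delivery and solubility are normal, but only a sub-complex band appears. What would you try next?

**Solution.** The apparent failure rests on one probe finding a small form and overlooking a large one. The sub-complex matches the decorated envelope subunit, and the whole channel may match the unlabelled precursor, with some epitopes lost to insertion and others enclosed. Moving the tag now could waste a sound construct. Opening the structure before running the gel is a poor remedy here, since its native state is the question.

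For bacterial porins, both polyclonal and anti-tag antibodies can miss a mutant's full complex, although masking has not been distinguished from scarcity. Check whether that extends to this channel. Blot one extract in duplicate, using each antibody at a concentration titrated for native blots, with untagged and empty-vector controls. Test function by patch clamp and survival of osmotic downshock. Redesign on grounds of poor assembly only if both probes find just sub-complexes and function is correspondingly impaired.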